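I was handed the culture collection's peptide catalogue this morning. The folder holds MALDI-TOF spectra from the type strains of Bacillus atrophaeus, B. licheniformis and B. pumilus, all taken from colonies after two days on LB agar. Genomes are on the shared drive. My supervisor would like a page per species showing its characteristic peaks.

My first impulse is to list what the genomes encode and hunt for those masses. But the latter two type strains can lack lichenysin and pumilacidin while retaining the clusters. I could end up naming noise. Nor can I assume all type strains are deficient, since B. atrophaeus is a capable producer. With so little strain coverage available, each page needs its own measurements.

My priority is therefore to obtain confirmed producers and a few more isolates to run beside ours.

One harvest won't do either. I'll use LB, tryptic soy and glucose–glutamate medium over 8–72 hours, including day-old tryptic soy plates for lichenicidins near m/z 3021 and 3250.

I'll rinse cells in 50% acetonitrile with 0.1% trifluoroacetic acid and spot supernatants separately, scanning 800–3500. The rinse decides the pumilacidin question, because little leaves the cells. In the liquid I expect bacillibactin, which won't distinguish these species.

Every label needs blank, adduct and fragment checks. If a lipopeptide never appears although its control works and the protein fingerprint matches, I'll list it as undetected for that strain under our conditions.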